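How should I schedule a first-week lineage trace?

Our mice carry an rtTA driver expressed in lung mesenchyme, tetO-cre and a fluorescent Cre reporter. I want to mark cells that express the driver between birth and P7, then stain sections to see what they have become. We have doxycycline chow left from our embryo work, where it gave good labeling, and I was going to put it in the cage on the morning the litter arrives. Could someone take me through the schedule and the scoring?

Best answer: Add a doxycycline injection for each pup on the day of birth. Newborns do not eat chow, so your plan relies on milk, which probably carries too little drug. You risk labeling only part of the lineage and underestimating its contribution. Injecting the mother would leave you just as dependent on milk.

1. Feed ordinary chow throughout pregnancy, because embryonic induction can mark additional lineages.
2. At P0, weigh every pup and inject doxycycline once, intraperitoneally, at 100 mg/kg.
3. Work out the volume in microliters as dose (mg/kg) × weight (g) ÷ concentration (mg/mL). One convenient solution is 10 mg/mL in sterile saline, of which a 1.4 g pup needs 14 µL. Use a 30-gauge or finer needle and watch for leakage.
4. Give the dam chow containing 625 mg/kg doxycycline from P0 until collection at P7.
5. Process undosed animals of the same genotype alongside your first litter. They should have only rare labeled cells.
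6. Score efficiency as the fraction of driver-expressing cells that carry the reporter.
7. Score fate separately, as the fraction of labeled cells that carry each differentiation marker. Sparse and thorough labeling can give identical fate proportions, so these cannot tell you whether induction worked well.
8. If coverage is poor, check your injection technique first and then pilot repeat dosing.

Because exposure continues, describe the labeled population as cells that expressed the driver during the first week, together with their descendants. It does not represent a pulse at birth.

The evidence for the advantage over chow alone is qualitative and limited to Pdgfra-expressing lung mesenchyme, and poor milk transfer is a presumed explanation. Maternal dosing may be enough for another driver or tissue, so compare efficiency with and without pup injection in a pilot if yours differs.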